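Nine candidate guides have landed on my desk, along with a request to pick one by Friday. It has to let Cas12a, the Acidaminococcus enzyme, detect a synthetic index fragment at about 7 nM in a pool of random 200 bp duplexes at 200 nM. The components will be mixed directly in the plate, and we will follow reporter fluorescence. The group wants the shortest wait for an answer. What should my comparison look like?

The pool has to be in my comparison. Random DNA slows some guides for this enzyme severalfold more than others, so timing them on the fragment alone could hand me the wrong winner.

I'll begin with the first eight bases of each spacer. Purine-rich seeds are generally held back less than pyrimidine-rich ones, and low GC seems to help, so I'll keep the four that best fit that description and lack strong spacer structure. I still need to time them, since even a purine-rich seed can be slowed threefold.

Each 15 µl well gets 60 nM enzyme and 200 nM reporter in 1× NEBuffer 3.1, with 150 nM guide and 6.7 nM fragment added last. I'll run triplicates with and without the 200 nM pool, plus no-target controls, reading every minute for 16 hours at 37°C. After subtracting controls, I'll note when each trace first exceeds half its maximum. The ratio of those times, with pool over without, gives the slowdown. On Friday I'll recommend the guide with the shortest time in the pool.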